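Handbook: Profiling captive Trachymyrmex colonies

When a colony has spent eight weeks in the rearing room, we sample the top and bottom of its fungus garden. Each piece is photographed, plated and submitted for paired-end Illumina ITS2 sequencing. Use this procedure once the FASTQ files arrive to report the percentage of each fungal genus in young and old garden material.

1. Strip primers and read-through, and view forward and reverse quality for each piece. A cliff in only some libraries may mark a fungus whose reads decay early. Ordinary DADA2 processing can drop that fungus even when it has overrun the garden.
2. Always pass all libraries through Trimmomatic in paired mode with SLIDINGWINDOW:5:20, retaining pairs with two survivors. This is the essential step, because it removes the decayed ends that would otherwise fail filtering and block merging.
3. Now filter (truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2, minLen=50), train the error model, denoise and merge. Avoid a fixed cutoff, which would also shorten good reads from long amplicons.
4. Record the percentage of raw pairs remaining, since heavy losses can conceal a genus.
5. Build a second table without Trimmomatic. Compare counts as well as percentages, because restoring one genus dilutes the others. If trimming costs long amplicons their overlap, soften it.
6. Confirm that molds seen on plates and photographs appear in the results. The window settings are workable but not proven best.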